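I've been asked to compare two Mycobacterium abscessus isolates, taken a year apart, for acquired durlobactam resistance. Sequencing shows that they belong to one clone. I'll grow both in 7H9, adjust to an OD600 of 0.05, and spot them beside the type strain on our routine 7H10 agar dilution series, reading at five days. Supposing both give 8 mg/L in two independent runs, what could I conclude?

Reinfection with another strain would muddle the comparison, but the sequencing answers that.

I would be drawing a negative conclusion from one growth format, and a difference between strains can be invisible in one format while obvious in another. With this drug, loss of PonA1 can leave the broth MIC within twofold of baseline despite a more than sixteenfold rise on agar. The reason is unknown, but to be misled that way I would have to read the MIC in liquid.

My 7H9 only supplies the inoculum. The cells meet the drug on agar, where this resistance shows.

So I'll run the routine as written, expecting about 8 mg/L for the type strain, and divide the later MIC by the earlier. A ratio of one in both runs would let me report no acquired reduction in durlobactam susceptibility by agar dilution.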